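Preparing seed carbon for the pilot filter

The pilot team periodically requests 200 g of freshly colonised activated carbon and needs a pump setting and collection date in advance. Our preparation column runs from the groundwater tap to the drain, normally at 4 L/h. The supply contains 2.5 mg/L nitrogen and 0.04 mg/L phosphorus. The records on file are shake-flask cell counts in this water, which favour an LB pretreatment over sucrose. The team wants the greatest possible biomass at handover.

Nutrient limitation depends on cumulative supply, so water that starves a flask can still feed a column. The filed counts therefore cannot choose the preload.

1. Calculate supply as concentration × flow × time ÷ dry mass. At 4 L/h, eight days provides 9.6 mg nitrogen and 0.15 mg phosphorus per gram.

2. Set the pump to 7 L/h. This raises phosphorus to 0.27 mg/g, covering the generous allowance of 1.2 mg nitrogen and 0.26 mg phosphorus per 10 mg substrate carbon.

3. Shake the carbon for 24 hours with 4.8 g sucrose in 10 L of sterile water. Sucrose stays adsorbed and, with minerals supplied, can support several times LB's biomass.

4. Confirm uptake by dissolved organic carbon, rinse and pack. Do not recirculate, because returned water brings no new minerals.

5. Offer collection around day eight, since the peak is temporary and the gain fades within about two months.

6. Compare cell counts with an unloaded column after identical sonication. The timing rests on limited evidence, so sample several days during the first preparation.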